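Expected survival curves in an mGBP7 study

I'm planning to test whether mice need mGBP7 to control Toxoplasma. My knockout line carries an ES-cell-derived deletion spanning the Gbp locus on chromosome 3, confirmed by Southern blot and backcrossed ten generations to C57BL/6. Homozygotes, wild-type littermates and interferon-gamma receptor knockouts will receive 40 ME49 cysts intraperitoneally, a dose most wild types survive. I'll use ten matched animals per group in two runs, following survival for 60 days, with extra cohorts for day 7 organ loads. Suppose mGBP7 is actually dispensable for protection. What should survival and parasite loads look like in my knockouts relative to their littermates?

I'll imagine that the knockouts die, the littermates mostly survive, the interferon-gamma receptor knockouts succumb early, and I conclude that mGBP7 is essential. How could that be wrong with every control behaving? The Southern blot confirms that the intended DNA is missing, but none of the controls tells me which missing gene caused the phenotype.

That brings me to the allele. The Gbp locus on chromosome 3 is a cluster containing Gbp1, Gbp2, Gbp3, Gbp5 and Gbp7. A deletion spanning it removes all five. I might otherwise worry about a cassette disturbing neighbouring mGBP2 expression, but here mGBP2 is gone altogether. That matters, because mGBP2 is recruited to the parasitophorous vacuole and contributes to interferon-gamma-dependent control of type II strains such as ME49. The remaining Gbps on chromosome 5 and the immunity-related GTPases provide some defence, but don't fully compensate.

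I also consider ES-cell-derived flanking DNA, which can persist through ten backcrosses. Its effect is likely to be small beside the loss of several defence genes, and further backcrossing cannot restore those.

So even if mGBP7 is dispensable, I expect these knockouts to have higher day 7 parasite loads and poorer survival than their littermates, with deaths probably concentrated in the second and third weeks. They should generally be less severely affected than the receptor knockouts, which will probably all die within roughly 8 to 12 days. That would show a requirement for the cluster, without identifying mGBP7. To test mGBP7 itself, I'd use a Gbp7-only knockout with normal induction of its neighbours confirmed, especially mGBP2. That line should match its littermates if mGBP7 is dispensable.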